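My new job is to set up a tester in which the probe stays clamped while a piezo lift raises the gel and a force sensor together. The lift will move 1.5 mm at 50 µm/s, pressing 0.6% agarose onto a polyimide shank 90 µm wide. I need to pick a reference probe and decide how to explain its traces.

I should use a sharp, thin reference, say 25° at 25.4 µm, for a straight crack and nearly flat trace. Moving the gel leaves the relative motion unchanged, so a flat end would still open a cone and meet around tenfold more resistance despite entering less. I therefore can't equate rising force with lengthening contact. Friction may matter too, and labs don't all agree, so this tester needs its own check. I'll film the stained crack and look for a pull as the lift descends before I explain any upward slope.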